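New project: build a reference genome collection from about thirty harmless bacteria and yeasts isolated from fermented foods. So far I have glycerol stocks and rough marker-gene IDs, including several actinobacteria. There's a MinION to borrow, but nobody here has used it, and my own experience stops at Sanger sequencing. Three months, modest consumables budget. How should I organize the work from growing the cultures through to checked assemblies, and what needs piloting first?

Pilot DNA extraction first, because actinobacteria and yeasts are the likeliest bottleneck.

1. In weeks 1 and 2, streak to purity, confirm IDs and freeze pellets. Check the computer and practise MinKNOW and Dorado.
2. In weeks 3 to 5, take four varied isolates through to assembly. Use lysozyme for bacteria and lyticase for yeasts, with brief bead beating as fallback, though it shortens DNA. For stubborn Corynebacterium or close relatives, try Zymolyase with SDS, Triton X-100, Tween 80 and DTT before beads. Its protease may aid lysis, but check against a no-enzyme tube. Aim for 1 µg by Qubit, mostly above 20 kb.
3. In weeks 6 to 9, sequence the rest with native barcoding to about 50-fold coverage. Budget three or four R10.4.1 flow cells, pooling yeasts separately.
4. Basecall in super-accuracy mode (this needs a GPU), assemble with Flye, and check bacteria with CheckM2 and GTDB-Tk, and yeasts with BUSCO.

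Reserve the last fortnight for repeats, adding Illumina polishing where accuracy is critical.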